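Does an empty dish mean that everything died? Parasitologists count Toxoplasma survivors by the clear patches they make in a sheet of host cells. Under the drug atovaquone, certain mutants live but grow so slowly that a week reveals no patches, while twelve days reveals plenty. A test that needs growth also measures speed, whether we intend it to or not.

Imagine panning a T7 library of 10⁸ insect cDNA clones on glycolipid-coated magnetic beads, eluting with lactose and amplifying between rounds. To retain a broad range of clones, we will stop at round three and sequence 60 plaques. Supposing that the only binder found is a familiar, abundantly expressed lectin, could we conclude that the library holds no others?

Here, too, a candidate must multiply to a visible level by a set date, which favours those with a head start and erases the stragglers. The familiar lectin is the patch that appears on time, while rarely expressed binders may be the unseen survivors. Their absence from 60 plaques says little, and we would risk undercounting the insect's lectins.

On glycan-coated wells, T7 enrichment can be as modest as about 15-fold per round, on limited evidence. A clone starting at one in 10⁸ then takes six or more rounds to reach 10%, so stopping early preserves diversity that picking cannot see. For beads, establish the rate by following a known binder spiked into insertless phage. Provisionally plan eight rounds and archive them all. Since extra rounds cannot rescue clones that the familiar lectin outpaces, deep-sequence the earlier pools if it takes over.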